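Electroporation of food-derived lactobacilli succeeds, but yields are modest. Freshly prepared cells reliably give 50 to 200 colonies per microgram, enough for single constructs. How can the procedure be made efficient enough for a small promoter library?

Start by testing DNA methylation and cell wall weakening, which usually offer the largest gains. Compare conditions using 100 to 500 ng of one salt-free plasmid preparation.

1. Compare DNA from standard and dam/dcm-deficient E. coli with plasmid reisolated from the recipient. A large advantage for the last indicates restriction. Passage through Lactococcus lactis may help if the replicon allows it.
2. Grow cells in MRS with 0.5, 1 or 2% glycine, harvesting at an OD600 of 0.4 to 0.6. Wash three times in ice-cold 0.5 M sucrose with 10% glycerol and concentrate a hundredfold.
3. Test 1.5, 2.0 and 2.5 kV in 2 mm cuvettes at 25 µF and 200 to 400 ohms.
4. Immediately add warm MRS with 0.5 M sucrose and 20 mM magnesium chloride, and recover for two to three hours before selection.

Build the library in E. coli and transform with pooled supercoiled plasmid, which works much better than ligation mixtures. Aim for ten colonies per variant, and pool from plates to limit growth bias.

Even at present yields, 100 variants would take only 5 to 20 electroporations at 1 µg each. For much larger libraries, screen in a readily transformable strain such as L. plantarum WCFS1 and retest the best promoters in the food isolates. Rankings can shift because regulators differ, and occasionally because an easily transformed host lacks a restriction-modification system that methylates the promoter in your isolates.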